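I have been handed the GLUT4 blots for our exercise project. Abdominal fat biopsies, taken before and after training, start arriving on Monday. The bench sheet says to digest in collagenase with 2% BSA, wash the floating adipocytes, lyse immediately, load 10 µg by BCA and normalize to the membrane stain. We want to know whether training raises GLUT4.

My lysate will contain a little adipocyte protein plus whatever follows the cells out of the digest. Just 5 µL of that buffer brings 100 µg of albumin. Even extra washes can leave enough to depress GLUT4 relative to total protein and attract antibody at 60–65 kDa, close to my 54 kDa target.

Since I am lysing immediately, I will drop BSA from every solution, including the digest. Yield should hold, though the evidence is slim. I will first prepare spare tissue both ways, compare cell recovery and probe for BSA.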